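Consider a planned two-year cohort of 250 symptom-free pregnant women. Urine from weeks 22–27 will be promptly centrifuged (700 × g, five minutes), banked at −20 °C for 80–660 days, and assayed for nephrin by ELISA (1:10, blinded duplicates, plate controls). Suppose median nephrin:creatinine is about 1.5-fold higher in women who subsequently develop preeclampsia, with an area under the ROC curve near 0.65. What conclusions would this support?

Let's follow nephrin from the podocyte into the urine, where it arrives on shed cells, in vesicles and as soluble fragments. Our gentle spin removes cells but leaves most of the rest. We are therefore measuring cell-free immunoreactive nephrin, consistently across women, and creatinine adjusts for urine dilution.

Next comes the freezer. At −20 °C, some nephrin could degrade or become trapped in precipitate while creatinine stays fairly stable, lowering the ratio in older samples. To create a 1.5-fold difference, though, controls would have to lose about a third more of their signal than cases. That requires both substantial decay and systematically longer storage of controls. We collect everyone's urine before the outcome is known, so storage times should be similar between groups. Any decay would more likely add scatter and slightly weaken the association, and we can check by plotting the ratio against storage time. At the plate, the common dilution and blinding give neither group an advantage.

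Finally, we reach the comparison. At typical incidence, 250 women yield roughly 10–20 cases, so our AUC has a rough 95% uncertainty of ±0.15 and may not exclude chance.

We would conclude that mid-pregnancy urinary nephrin shows a modest association with later preeclampsia, compatible with early podocyte stress and unlikely to be a storage artefact. An AUC of 0.65 means a future case outranks a non-case only about 65% of the time. That justifies a larger study alongside established predictors, but it supports neither stand-alone screening nor a causal claim.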